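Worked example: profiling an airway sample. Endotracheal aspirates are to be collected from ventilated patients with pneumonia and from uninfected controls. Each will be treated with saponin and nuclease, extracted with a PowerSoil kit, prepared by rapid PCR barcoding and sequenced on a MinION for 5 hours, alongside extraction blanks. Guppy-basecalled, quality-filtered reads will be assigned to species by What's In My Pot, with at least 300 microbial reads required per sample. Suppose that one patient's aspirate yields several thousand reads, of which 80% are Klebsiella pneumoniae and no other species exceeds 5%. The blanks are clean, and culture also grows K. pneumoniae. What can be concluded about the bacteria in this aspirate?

We can start with the size of the margin. Klebsiella pneumoniae has 80% of several thousand reads, well above our minimum, and the runner-up has at most 5%. That is a lead of at least sixteenfold.

Could the sequencing workflow create it? PCR favours some templates, and extraction efficiency and genome size also affect read share. These could plausibly shift ratios by roughly a fewfold, so we shouldn't equate 80% of reads with 80% of cells, but they are unlikely to reverse this ranking. Nanopore errors matter little over long reads when we are separating unrelated organisms. The classifier might confuse close relatives such as K. variicola, or scatter some reads among other Enterobacterales, but it would hardly invent thousands of Klebsiella reads. Culture independently supports the identification, and clean blanks argue against reagent contamination.

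Could depletion have hidden something else? Saponin and nuclease remove DNA from damaged bacteria and can reduce fragile species such as pneumococcus. To overturn our reading, we would need another abundant organism to have been almost entirely lost, and nothing in the reported sequencing or culture points that way. This mainly limits what we can say about minor or undetected species.

We can therefore conclude that K. pneumoniae is present, viable and, on this evidence, the dominant bacterium in the aspirate, with other detected species making up much smaller shares. The 80% is an approximate relative abundance, and it does not measure bacterial load. If this patient has clinical pneumonia, K. pneumoniae is the likely cause, although distinguishing infection from airway colonisation rests on the clinical picture. The cultured isolate can provide the susceptibility results.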